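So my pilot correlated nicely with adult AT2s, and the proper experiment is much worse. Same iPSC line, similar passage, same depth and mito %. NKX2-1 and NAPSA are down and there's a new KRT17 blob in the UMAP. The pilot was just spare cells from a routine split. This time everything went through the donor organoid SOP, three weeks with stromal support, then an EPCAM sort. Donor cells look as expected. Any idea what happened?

My best bet is the stromal co-culture. Your pilot cells came straight from maintenance, whereas these spent three weeks with fibroblasts. Feeders such as MRC5 support primary AT2s but can lower NKX2-1 and SFTPC in iPSC-derived ones and push a subset into a KRT17-positive transitional state within a week. The EPCAM sort would retain those cells.

The SOP's medium could also contribute if it contains serum or lacks CK+DCI components, as could overgrowth after three weeks without a split.

- Check the blob first. KRT8 and CLDN4 with little KRT5 suggest transitional cells, KRT5 with TP63 suggests basal cells, and CDX2 or AFP suggests non-lung drift. Widespread COL1A2 and DCN would point to fibroblast doublets.
- Recalculate the correlation without that cluster to see whether the remaining cells have shifted too.
- Split one batch into maintenance medium and SOP medium, each with and without stroma, since other lines and feeders may respond differently. Run qPCR for NKX2-1, NAPSA, SFTPC and KRT17 on EPCAM-sorted cells at days 7 and 21 before buying more sequencing.

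For the repeat, I'd grow the iPSC-derived cells feeder-free in CK+DCI. They grow faster than donor cells, and KRT17 can creep up with time, so plate them about 7 days before capture and the donors about 21, adjusting to reach similar confluence. Dissociate and sort them alongside the donors, and report that feeders and duration differ. If KRT17 rises without stroma too, re-sort for NKX2-1-positive cells or thaw an earlier vial. Keep the current dataset as your matched-conditions arm, since the different response is a useful result.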